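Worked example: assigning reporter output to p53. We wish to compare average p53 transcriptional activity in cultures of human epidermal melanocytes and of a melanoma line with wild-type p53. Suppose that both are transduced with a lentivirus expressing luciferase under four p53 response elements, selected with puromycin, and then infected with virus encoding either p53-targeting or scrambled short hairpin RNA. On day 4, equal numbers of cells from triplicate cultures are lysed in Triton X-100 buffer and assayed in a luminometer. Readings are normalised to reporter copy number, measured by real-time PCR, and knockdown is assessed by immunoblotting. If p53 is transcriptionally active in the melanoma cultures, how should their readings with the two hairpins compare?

Luciferase driven by p53 response elements should fall when active p53 is removed, provided that the other steps treat both hairpin groups alike. Four days allows ample time for knockdown and for turnover of existing firefly luciferase. Triton X-100 is compatible with that enzyme, and copy-number normalisation corrects for differences in reporter dose.

Puromycin selection and viral infection can stress cells and raise p53 activity. Both groups receive those treatments, however, and selection precedes the hairpins. They might lift the starting level, but would not create a difference between hairpins independently of p53.

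Melanin released by lysis can absorb emitted light, and can inhibit PCR if it carries over with the DNA. To obscure the result, pigmentation would have to differ greatly between hairpin groups of the same line within four days, which is unlikely. It matters more when comparing melanocytes with melanoma cells, where a luciferase spike into each lysate and a DNA dilution check would measure the interference.

A lysate also averages over cells with high and low activity. Since average activity is the quantity sought, this does not affect the conclusion.

If p53 is transcriptionally active, the melanoma cultures given the p53 hairpin should therefore show clearly lower luminescence per reporter copy than the scrambled controls, with the immunoblot confirming knockdown. The decrease represents p53-dependent output. Some signal should remain because knockdown is incomplete and the promoter has basal activity.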